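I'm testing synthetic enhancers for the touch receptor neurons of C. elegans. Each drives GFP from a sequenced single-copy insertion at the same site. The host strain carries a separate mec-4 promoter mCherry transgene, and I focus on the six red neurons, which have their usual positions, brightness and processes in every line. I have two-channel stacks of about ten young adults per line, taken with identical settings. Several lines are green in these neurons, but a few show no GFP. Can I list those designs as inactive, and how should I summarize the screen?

The natural first move is to compare the dark lines with the green ones and score them as having no detectable activity. For your worms, that is the right call.

That reading becomes unsafe when GFP is the only way of seeing the target cells. A line that had lost them or changed their identity would then resemble a line with a silent enhancer, and you would need an independent marker to tell them apart. Your mCherry transgene already does this. It does not depend on the tested enhancers, and it shows normal touch neurons in the very animals that lack GFP. No additional stain is needed, so work from the stacks you have.

1. Outline each touch neuron's cell body in the red channel. Choosing regions this way treats bright and dark lines alike.

2. Measure green intensity within those outlines and subtract nearby background. Avoid gut granules, whose autofluorescence can be mistaken for weak expression.

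3. Apply one detection threshold to all lines. If you have host-strain images without a GFP construct at the same settings, use them to set it. Otherwise, use comparable nonexpressing tissue in your stacks.

4. Record how many worms were examined and which neurons were green in each. Call a design active when GFP reproducibly exceeds the threshold in the red cells, and note any expression elsewhere so that readers can judge specificity.

5. List the remaining designs as inactive under these conditions. Suitable wording is, "No GFP was detected in mCherry-positive touch receptor neurons of young adults," followed by the worm count. Keep the age in the sentence, because you have not measured larval activity.

6. Divide the number of active designs by the total number tested and report that as the success rate. Your dark lines count as ordinary negatives in that total.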